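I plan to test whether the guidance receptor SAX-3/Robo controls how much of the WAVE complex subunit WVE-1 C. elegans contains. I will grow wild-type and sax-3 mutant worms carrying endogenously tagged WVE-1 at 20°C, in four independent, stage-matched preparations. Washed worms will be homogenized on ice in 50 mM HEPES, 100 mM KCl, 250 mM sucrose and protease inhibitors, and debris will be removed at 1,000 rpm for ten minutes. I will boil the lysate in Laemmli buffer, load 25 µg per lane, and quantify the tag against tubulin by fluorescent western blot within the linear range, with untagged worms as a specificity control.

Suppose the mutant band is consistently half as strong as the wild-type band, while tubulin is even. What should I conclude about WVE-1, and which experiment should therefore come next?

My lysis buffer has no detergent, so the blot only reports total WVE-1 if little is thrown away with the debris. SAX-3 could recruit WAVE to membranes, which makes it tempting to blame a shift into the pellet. Can I rule that out? The speed is low, but a worm homogenate contains cuticle with attached tissue, large membrane sheets and organelles, and without detergent their bound proteins can sink with them. Calling that material debris does not tell me how much WVE-1 it holds. The spin is really a fractionation, and I have looked at only one fraction of a protein whose location the mutation may change.

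My controls do not close the gap. Even tubulin shows that I loaded similar amounts of supernatant, while replication would faithfully reproduce any difference in pelleting between the genotypes. The weaker band is therefore compatible with less protein, redistributed protein or both, and I should not yet claim that SAX-3 controls abundance.

The next experiment is a western of uncleared lysate, made by boiling equal numbers of stage-matched worms in SDS sample buffer. If the mutant signal is still halved, the loss is real and its mechanism is worth pursuing. If the difference vanishes, I will look for the missing WVE-1 in pellets resuspended to match their supernatants.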